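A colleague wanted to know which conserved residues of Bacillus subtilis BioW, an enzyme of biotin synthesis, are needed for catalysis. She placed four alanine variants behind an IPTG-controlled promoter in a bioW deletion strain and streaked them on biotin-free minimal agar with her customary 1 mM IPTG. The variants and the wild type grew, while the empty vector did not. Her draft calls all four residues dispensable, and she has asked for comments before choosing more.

A cell needs only traces of biotin, so a badly damaged enzyme can supply enough if it is abundant. These fully induced plates therefore cannot support the word "dispensable."

She should restreak all the strains on biotin-free agar without IPTG, on the same agar with IPTG, and on agar with biotin to check viability. Both biotin-free media should contain 0.1 U/mL avidin to capture stray vitamin. The uninduced plate decides the matter, provided the wild type grows well there and the empty vector does not. If the wild type needs IPTG, she should raise it from zero and use the least that works.

A variant that grows only with extra inducer is severely impaired and is a catalytic candidate, as is one that grows only with biotin. If everything grows uninduced, she should try a weaker promoter that still lets the wild type complement.

Whether induction hides defects in these particular variants remains to be checked by that comparison. Since unstable proteins can behave similarly, she should also purify candidates and assay serial dilutions beside the wild type.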